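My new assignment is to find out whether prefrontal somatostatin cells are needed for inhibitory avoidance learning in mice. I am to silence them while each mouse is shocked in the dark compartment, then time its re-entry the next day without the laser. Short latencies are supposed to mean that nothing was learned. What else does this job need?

Quick re-entry might conceal stored fear. In mouse hippocampus, silencing somatostatin cells during shocks leaves an association that shows itself when they are silenced again. Results there vary by lab, and for prefrontal cortex I have to check for myself.

I will score freezing through off-on-off light periods in the avoidance apparatus and a new arena, counterbalancing order, and also try measuring latency under light. Fluorophore-only mice and opsin mice shocked without light will control for light and movement effects. I will book these sessions now and hold any claim of impaired learning until both settings are scored.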